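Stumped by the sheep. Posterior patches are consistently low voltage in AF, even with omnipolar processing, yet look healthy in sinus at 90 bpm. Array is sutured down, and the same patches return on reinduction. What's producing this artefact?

It probably isn't an artefact. My best bet is that those patches have real, rate-dependent conduction slowing or block. Sinus at 90 bpm gives tissue about 670 ms between beats, whereas sheep AF may allow only 100 to 150 ms. Partly recovered muscle activates asynchronously and gives small, fractionated signals. Omnipolar processing reduces direction dependence, but assumes a roughly planar wave and cannot restore that amplitude.

Recurrence in the same places suggests an anatomical basis, such as abrupt changes in fibre orientation, poorly coupled layers or interstitial fibrosis. Normal posterior wall architecture can do this, so it needn't mean disease. The next possibility is that AF waves repeatedly collide or pivot there, in tissue that otherwise handles fast rates well. Least likely is a processing problem, with windows splitting or missing activations. Poor contact hardly fits a sutured array with good sinus signals.

Pacing is the quickest way to separate these. Without moving the array, pace from two roughly perpendicular directions at 400, 300, 250 and 200 ms, continuing down until you lose 1:1 capture. Then add extrastimuli in 10 ms decrements to refractoriness. Do this before inducing AF, and compare amplitude, electrogram duration and conduction velocity with neighbouring sites, normalising each to its own slow-paced value.

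If the patches lose voltage and slow disproportionately as you speed up, you have rate-dependent substrate. A strong dependence on pacing direction points to fibre architecture. If they stay healthy throughout, look for collision or pivoting in the AF activation maps, remembering that pacing may not reach AF rates. Check the raw unipolar signals too. Large, clean local deflections that the software misses call for new windows and beat-by-beat medians over about 30 seconds.

Before removing the array at the terminal study, mark its corners and the patches. Transmural sections stained with picrosirius red, alongside neighbouring controls, will help distinguish fibrosis from normal fibre crossings if pacing leaves it unsettled.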